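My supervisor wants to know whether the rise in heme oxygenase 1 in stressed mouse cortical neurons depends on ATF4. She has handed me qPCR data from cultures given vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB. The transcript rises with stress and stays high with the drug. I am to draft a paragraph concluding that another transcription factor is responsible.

That conclusion assumes ISRIB removed ATF4, and we never looked. It would be a fair expectation in HEK293 cells or glia. In rat cortical neurons at our doses, however, ATF4 and its targets can persist even as general translation partly recovers. The evidence is thin and labs conflict, so I need to check our mouse cells.

My priority is to co-stain ATF4 and MAP2 at roughly 6 and 24 hours and measure neuronal nuclei after background subtraction. I will add thapsigargin plus 2 µM GSK2606414, because blocking PERK should deliver the ATF4 loss that ISRIB may not.

To distinguish selective action from dead compound, I will test our aliquot in HEK293 cells and measure neuronal synthesis. That takes a 30-minute, methionine-free pulse of 50 µM homopropargylglycine after five hours of treatment, click detection, and a cycloheximide control.

If synthesis improves while ATF4 remains, the drug worked but our qPCR never tested ATF4 dependence. Settling that would take an ATF4 knockdown, so the paragraph has to wait.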